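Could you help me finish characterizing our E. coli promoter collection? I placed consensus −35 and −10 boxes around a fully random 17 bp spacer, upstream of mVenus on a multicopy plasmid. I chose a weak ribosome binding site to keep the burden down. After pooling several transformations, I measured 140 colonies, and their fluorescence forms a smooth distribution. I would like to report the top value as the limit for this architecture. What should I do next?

Check whether stronger variants died during cloning, which weak translation need not prevent. Rebuild alongside a 15 bp spacer library and a boxless library, replicating assemblies with matched DNA and competent cells. Divide your colony yield by each control's. Sequence several dozen clones per library and compare motif frequencies, including the extended −10, since survivors may favor motifs that dampen transcription. A deficit beyond replicate variation or skewed composition suggests selection, which further picking cannot undo. In that case, report your top value as the strongest recoverable in this construct.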